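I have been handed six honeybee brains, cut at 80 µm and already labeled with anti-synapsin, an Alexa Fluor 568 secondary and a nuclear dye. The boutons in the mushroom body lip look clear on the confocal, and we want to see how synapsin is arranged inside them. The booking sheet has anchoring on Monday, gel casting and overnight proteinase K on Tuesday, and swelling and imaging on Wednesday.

Wednesday is too early. Today's brightness tells me little, because casting and digestion will remove fluorescence, and swelling 3.3-fold will spread the remainder through about 36 times the volume.

My instinct says that protease leaves nothing to stain, but I shouldn't trust it. Some epitopes may survive and become easier to reach, or fresh secondary may bind retained pieces of primary. I will therefore stain again between digestion and swelling.

After washing out the enzyme with PBS, I will give the gels anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum. Then I will wash and apply secondary at 1:250 in PBS with 1% goat serum. Each incubation takes two days at 4 °C. A final wash and six 15-minute water changes follow.

Support for the gain is only qualitative, so I will keep a once-stained gel to compare at identical settings. I also need an unexpanded section per brain for scale. The microscope booking moves back by at least four days.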